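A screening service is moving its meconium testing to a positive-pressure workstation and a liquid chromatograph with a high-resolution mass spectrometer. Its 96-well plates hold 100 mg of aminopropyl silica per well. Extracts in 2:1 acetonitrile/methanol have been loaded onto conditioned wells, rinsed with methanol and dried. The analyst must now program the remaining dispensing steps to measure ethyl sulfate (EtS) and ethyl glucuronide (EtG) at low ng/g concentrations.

**Why is one dispense of methanolic ammonia a poor choice?**

It releases meconium interferences together with both markers. High resolution can distinguish many overlapping masses, but it cannot restore signal suppressed in the ion source.

**What should the workstation dispense, and why?**

It should start with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile to collect EtS. In this solvent, EtG and impurities remain bound, plausibly through hydrophilic interactions. Next, 1 mL of 1% formic acid in methanol and 1 mL methanol go to waste. Following the ammonia step, this much acid dislodges impurities but spares EtG. Once the wells are dry, 1 mL of 3% formic acid in methanol delivers EtG into a second collection plate. The two plates are evaporated separately.

**How should the analyst confirm that the program works?**

Evidence for these conditions is limited to one sorbent brand, so the analyst should run spiked meconium and measure all fractions, including waste. Finding EtG in the 1% wash calls for a weaker or smaller wash.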